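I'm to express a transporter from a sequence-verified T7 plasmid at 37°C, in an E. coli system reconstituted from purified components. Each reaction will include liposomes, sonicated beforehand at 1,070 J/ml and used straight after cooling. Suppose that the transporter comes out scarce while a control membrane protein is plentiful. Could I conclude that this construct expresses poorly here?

The obvious suspect would be a cloning error, but the plasmid has been sequenced.

That large energy figure gives me pause, because a preparation driven past its optimum yields less. In subtractive hybridization, prolonging the first annealing uses up the strands that the second needs. Likewise, BL21 Star extract loses activity at 1,070 J/ml, possibly through released debris and nucleic acids. It then benefits from run-off, an hour at 37°C and another spin, which it doesn't need at 540 J/ml.

But that loss requires cells under the probe. I'm sonicating only lipid, and the purified machinery joins it afterwards, so there is no crude extract to rescue. I'll assemble the reactions as usual, and read a scarce product as poor expression under these conditions.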